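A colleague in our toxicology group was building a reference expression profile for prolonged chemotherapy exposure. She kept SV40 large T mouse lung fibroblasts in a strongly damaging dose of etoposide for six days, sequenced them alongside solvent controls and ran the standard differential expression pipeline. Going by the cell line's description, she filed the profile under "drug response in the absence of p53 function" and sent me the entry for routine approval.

The label needs evidence before I can approve it. Large T holds p53 protein in check but does not delete its gene. Under severe, lasting damage, such as telomere uncapping, mouse fibroblasts of this kind can still induce p53 targets and stop dividing. Continuous etoposide could do the same, in which case users of the entry would mistake a p53 response for an independent one. Extending this from telomeres to a drug is an inference, so she should test it as follows.

1. Establish the Trp53 status of the line. Genetic loss would justify the label. With an intact gene and six days of heavy damage, induction is a serious possibility.

2. Rank all expressed genes by signed test statistic, and test the Hallmark p53 set and a senescence set for enrichment. This matters most and needs no new samples. Check whether Mdm2 and Gdf15 accompany Cdkn1a, since Cdkn1a also has other regulators.

3. Measure those transcripts by qPCR against the solvent controls to establish the size of any change in this line.

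4. Verify that damage persisted until harvest, for instance by gamma-H2AX staining, and plate a colony assay. Cells that escape treatment can overgrow arrested ones and dilute the signal.

5. Hold off on blaming large T for any expected effect that is missing. If p53 targets rose, a silent pathway cannot be the explanation. Partial dampening remains possible, so repeat important negatives in primary lung fibroblasts.

6. If functional measurements join the entry, allow for the enlargement of arrested cells. Divide respiration by citrate synthase activity, for example, to account for mitochondrial mass.

If the targets are induced, the entry should read "large T immortalized, p53 targets induced." Calling any part of the profile independent of p53 would require a comparison with Trp53 knockout cells.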